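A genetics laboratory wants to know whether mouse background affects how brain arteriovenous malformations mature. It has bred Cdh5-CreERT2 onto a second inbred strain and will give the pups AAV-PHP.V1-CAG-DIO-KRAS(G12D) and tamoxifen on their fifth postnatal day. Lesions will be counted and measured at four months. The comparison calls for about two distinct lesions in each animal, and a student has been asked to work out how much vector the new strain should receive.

Suppose a dose of D genome copies (GC) reaches many endothelial cells, and each copy has a tiny, independent chance p of founding a lesion. The count is then approximately Poisson, with mean λ = pD. Writing K = 1/p gives

D = λK.

The dose thus follows from the desired count. Ordinary delivery doses are no guide, because they are chosen to transduce a large share of cells.

For the established P5 protocol, with retro-orbital vector and 100 µg subcutaneous tamoxifen in one session, K is roughly 1.6×10⁷ GC. Two lesions therefore take about 3×10⁷ GC, a dose compatible with adult survival. The modest-looking 1×10⁹ GC implies about sixty lesions and early deaths.

Proportionality has barely been tested, and K cannot be assumed to carry over to another strain or lot. The student should pilot 1×10⁷, 3×10⁷ and 1×10⁸ GC, recording whole-brain counts and four-month survival, and shift the range if necessary. If counts scale with dose, K is estimated as the total GC given to the counted mice divided by their total lesions. The working dose is 2K.

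Finally, a fraction exp(−2), about 14%, will have no lesions, so enrolment must cover these as well as deaths.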